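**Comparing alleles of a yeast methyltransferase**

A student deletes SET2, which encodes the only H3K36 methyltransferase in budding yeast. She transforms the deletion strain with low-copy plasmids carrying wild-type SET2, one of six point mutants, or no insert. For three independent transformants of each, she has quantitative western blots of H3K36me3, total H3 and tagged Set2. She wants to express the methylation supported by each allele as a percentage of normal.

The plasmid with no insert is a suitable zero. Confirm that the bands lie within the linear range of detection, and divide H3K36me3 by total H3 to obtain a ratio, R. For each set of transformants, calculate:

**Activity (%) = 100 × (R_mutant − R_empty)/(R_WT − R_empty)**

Report the mean and spread beside the Set2 protein levels, since a scarce protein can score poorly even when its active site is intact.

This calculation assumes that the empty strain has the same background as the complemented strains. That assumption can fail when a paralog makes the same mark and shares the enzyme's partners. In mammalian cells, for example, EZH1 can rise after EZH2 is deleted and fall when either active or inactive EZH2 is restored. An empty vector then subtracts too much, and the proper zero is a rescue with catalytically dead protein.

Yeast, however, has no second H3K36 methyltransferase to step in for Set2. The empty strain's residual signal is assay background common to every lane, and the student can subtract it as usual.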